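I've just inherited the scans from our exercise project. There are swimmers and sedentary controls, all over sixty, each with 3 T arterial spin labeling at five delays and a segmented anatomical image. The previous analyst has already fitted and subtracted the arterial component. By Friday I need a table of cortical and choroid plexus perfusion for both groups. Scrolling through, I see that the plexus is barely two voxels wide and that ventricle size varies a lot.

What else is in those plexus voxels? It is mostly cerebrospinal fluid. My usual gray-plus-white regression treats that as silent, but labeled water crosses into it and relaxes slowly. I'd be booking that signal as tissue, overshooting by something like 30% in plexus and 10% in cortex, even with unremarkable delays. Unequal fluid volumes could then masquerade as an effect of swimming.

So I need three predictors. I'll resample the gray, white and CSF fractions to the ASL grid and verify that the plexus is labeled gray. At each delay I'll regress the difference signal on all three in sliding 5×5 windows. The gray coefficients then go into the Buxton fit for my table.

Could the CSF coefficients give me exchange as a bonus? No, arteries run through the fluid, and the earlier subtraction won't have removed them completely. That would take a long-echo acquisition.

I can't prove greater accuracy here, as that support comes from simplified simulations. I can run the two-predictor version too, and check that adding CSF lowers values mostly along sulci and ventricles.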